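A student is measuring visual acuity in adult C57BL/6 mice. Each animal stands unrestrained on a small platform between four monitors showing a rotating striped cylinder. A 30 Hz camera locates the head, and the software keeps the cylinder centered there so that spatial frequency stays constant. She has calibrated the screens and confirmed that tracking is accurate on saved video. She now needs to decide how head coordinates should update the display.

**1. What is the usual choice, and what is wrong with it?**

Most people recenter as fast as tracker noise permits. However, each shift enlarges the stripes on one side, which can startle the mouse like an approaching object. Its jerk shifts the cylinder again, creating an oscillation that disrupts stripe following and could lower apparent acuity.

**2. What should she program instead?**

She should slow recentering on purpose. The center becomes the mean of the last 20 head positions, about 0.7 seconds, with the buffer initially filled with the first valid position. Stripe rotation and the head angles used for scoring bypass this average. Dead zones and speed-adaptive filters are unsuitable because they pass sudden jumps.

**3. How should she choose the final window?**

She needs live mice, since saved video cannot react. She logs head and center positions, looks for jerks that follow shifts and trigger new ones, and lengthens the window until those bouts vanish. She then fixes it for all animals. Evidence for the loop is only qualitative, so this tuning outweighs the starting number.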